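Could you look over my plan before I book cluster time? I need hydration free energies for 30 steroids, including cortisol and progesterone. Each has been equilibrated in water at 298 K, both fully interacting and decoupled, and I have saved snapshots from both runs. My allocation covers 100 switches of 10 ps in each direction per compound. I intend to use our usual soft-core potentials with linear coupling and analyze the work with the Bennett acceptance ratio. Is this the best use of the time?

Keep the soft cores, but change the coupling. With linear mixing, water lingers inside a growing steroid and is expelled late, wasting work. Use enveloping distribution sampling (EDS) with negative s and a moving offset:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))]

Here A is decoupled, B is coupled, and β = 1/kT.

From your snapshots, compute the mean μ and standard deviation σ of ΔU = U_B − U_A in each state. Use the switching energy definitions, and check that singular overlaps do not dominate. For each steroid, set E(λ) = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

The negative sign matters most. Trapped water holds ΔU above the moving target E, which strengthens the coupling and opens the cavity earlier.

Ramp λ linearly both ways, counting the changing offset in the work. Add E(1) to the A-to-B Bennett estimate.

Before committing your allocation, pilot both couplings on cortisol and compare (⟨W_forward⟩ + ⟨W_backward⟩)/2. Expect a moderate reduction in this dissipation, mainly from insertion.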